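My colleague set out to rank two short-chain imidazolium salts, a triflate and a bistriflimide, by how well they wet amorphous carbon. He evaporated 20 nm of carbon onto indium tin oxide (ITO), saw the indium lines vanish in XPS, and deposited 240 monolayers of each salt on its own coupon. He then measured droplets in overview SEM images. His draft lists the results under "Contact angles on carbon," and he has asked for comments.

Verify that the carbon survived deposition before ranking anything. These liquids can displace such a coating by roughly 100–200 monolayers, the triflate sooner, so the earlier XPS cannot identify what now lies under the droplets. Search between them at 20,000–100,000× for ITO grains and retracted carbon, and test suspect borders by AFM for 20 nm steps. If the coating has opened, retitle the table "Apparent angles on altered surfaces." Then repeat from 25 monolayers upward, and rank the salts at one dose where images show both coatings intact.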